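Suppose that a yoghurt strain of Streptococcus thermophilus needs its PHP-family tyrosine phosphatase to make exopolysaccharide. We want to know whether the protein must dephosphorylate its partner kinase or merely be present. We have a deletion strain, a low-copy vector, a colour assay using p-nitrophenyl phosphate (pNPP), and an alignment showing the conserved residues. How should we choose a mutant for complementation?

The experiment asks one substitution to stand for the total loss of an activity. Small changes often leave a remainder, and a response that needs little activity can then look normal. In the archaeon Haloferax, stationary cells with an uninduced fluorescent fusion can show spots as often as induced cells, probably because a trickle of protein is enough to build one.

Here, leftover catalysis could restore polysaccharide, and we would wrongly call the enzyme a scaffold. For this species that is a suspicion, but pNPP cannot dispel it.

A PHP enzyme lacking a predicted metal-binding histidine can be inactive on pNPP and phosphopeptides, yet strip its kinase about as well as wild type in an endpoint assay. Make several mutants, therefore, including alanine in place of the motif III catalytic arginine. Incubate 5 µg of each with 5 µg of phosphorylated kinase, starting at pH 8 with 1 mM manganese chloride for two hours at 37°C. Blot for phosphotyrosine and total kinase. Complement with a mutant that matches the no-enzyme control under conditions where wild type removes the signal.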